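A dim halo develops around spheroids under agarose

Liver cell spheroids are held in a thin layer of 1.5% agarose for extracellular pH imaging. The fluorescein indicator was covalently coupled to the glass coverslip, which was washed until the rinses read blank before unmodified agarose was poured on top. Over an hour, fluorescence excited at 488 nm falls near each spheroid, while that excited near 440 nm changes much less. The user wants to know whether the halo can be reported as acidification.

Leftover dye is a serious suspect when the agarose itself has been through a labeling reaction. The polymer can hold unreacted dye through weeks of water changes, so it needs dissolving in DMSO, precipitating and soaking in acetone, and checking by photobleaching after recasting.

In this setup, the coupling was done on glass, and washing finished before any agarose arrived. Glass has no gel interior in which to store dye, and the agarose never met the labeling solution. Ordinary rinsing is appropriate, and solvent treatment of the agarose would accomplish nothing. Proceed with the usual ratio calibration.

1. Focus on the coated surface, where the indicator is. Keep laser power and detector gain fixed, and make sure neither channel saturates.
2. Image an uncoated coverslip carrying the same gel and medium, and subtract this background from each channel.
3. Divide the 488 nm image by the 440 nm image. The ratio largely cancels differences in coating density. Exclude pixels where either signal is close to background.
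4. Equilibrate cell-free coated coverslips, with their gel, in buffers spanning about pH 5.5 to 8. Match the temperature and ionic strength of the experiment, and wait for each reading to settle.
5. Fit a sigmoidal curve to ratio against pH, and use it to convert the experimental images. Do not assign values where the curve has flattened.
6. Plot pH against distance from each spheroid's edge. Compare it with a distant field imaged on the same schedule to account for drift in the medium or instrument.
7. Summarize the difference between near and distant regions across independently prepared dishes.

Fluorescein excited at 488 nm dims as pH falls, so a local drop in the calibrated ratio can be reported as acidification. State that the values describe the coverslip surface, and give the medium's buffer concentration, because stronger buffering reduces the pH drop.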